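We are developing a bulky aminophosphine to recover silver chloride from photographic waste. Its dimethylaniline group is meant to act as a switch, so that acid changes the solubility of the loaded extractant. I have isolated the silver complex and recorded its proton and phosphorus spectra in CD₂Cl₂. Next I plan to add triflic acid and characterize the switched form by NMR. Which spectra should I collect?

Change the acid before collecting anything. Triflic acid is liable to unload your extractant, even near −70 °C: silver drops out as AgCl and the proton ends up on phosphorus. Substituting HBF₄ probably will not help, although this has not been checked. HCl supplies a second chloride for silver, giving what is best described as a soluble zwitterion with an ammonium group and a phosphorus-bound dichloroargentate.

Run a baseline on about 10 mg at −70 °C. Then introduce one equivalent of HCl (0.25 µL of the 4 M dioxane solution per µmol) in a dry ice bath and return the tube cold. Collect ¹H spectra for the N–H, near 10 ppm, and proton-decoupled ³¹P spectra for the metal. Do not discard a sample with a broad, blank-looking phosphorus peak, because its silver doublet may emerge only between −60 and −50 °C. A singlet accompanied by a widely split P–H proton signal means unloading.

Expect slow breakdown above −50 °C. Only one ligand underlies that limit, so follow yours over time. Success in the cold would not show that your switch works at room temperature.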